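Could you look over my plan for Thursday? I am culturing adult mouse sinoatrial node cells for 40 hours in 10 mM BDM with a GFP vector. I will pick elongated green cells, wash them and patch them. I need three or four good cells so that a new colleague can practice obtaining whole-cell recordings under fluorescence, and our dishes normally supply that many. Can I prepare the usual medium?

Rejecting your medium would confuse preserving a population with finding a few usable cells. By 40 hours in BDM, many cells shorten and round, so work that depends on population shape calls for 20 µM (S)-nitro-blebbistatin and whole-field counts. Your practice session needs only a handful, which your dishes already provide.

Prepare the usual medium, wash out the BDM, and patch the best green spindles. Culture outcomes differ between labs, so glance over Thursday's dish to confirm that you have enough, then go ahead.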